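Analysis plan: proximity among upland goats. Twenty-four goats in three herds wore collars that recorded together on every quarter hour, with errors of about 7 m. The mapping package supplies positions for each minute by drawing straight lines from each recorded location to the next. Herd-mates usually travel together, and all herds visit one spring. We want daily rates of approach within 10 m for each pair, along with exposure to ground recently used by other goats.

First, confirm that the exported positions equal the recorded ones at each quarter hour, since this settles whether observed contacts can disappear. Herd-mates can lose contacts when separate smoothing moves their tracks off the fixes by distances comparable to the threshold. Our lines pass through synchronised fixes, so every observed contact survives. We will therefore analyse the interpolated tracks in the ordinary way.

1. We will calculate distances between all goats on the shared minute grid, excluding long gaps from both raw and interpolated records.

2. Each pair of positions will receive the weight w = f(distance) × g(lag), where f is one within 10 m and zero beyond. Direct contact will use zero lag only. Exposure to used ground will take g = exp(−lag/T), with T the mean persistence of the deposit of interest. Exposure of A to B will be kept apart from exposure of B to A.

3. A quarter-hour window around each fix will count as one direct contact if any of its minutes qualifies. Daily rates will come from these windows, because minute totals would exceed raw totals merely through having more time steps.

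4. We will summarise new pairs and increased rates within and between herds, and map where the added encounters occur. On matching windows, a direct rate cannot fall below its raw value, so any decrease would signal a coding mistake.

5. We will repeat the calculation at 5 and 15 m. Goats do not walk in straight lines, so we will also thin simulated tracks, including goats travelling together, to 15 minutes and count the encounters that our lines miss or invent.

The interpolated rates will be our main result, with encounters between fixes labelled as estimates. No joint movement model is needed to preserve the recorded contacts.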